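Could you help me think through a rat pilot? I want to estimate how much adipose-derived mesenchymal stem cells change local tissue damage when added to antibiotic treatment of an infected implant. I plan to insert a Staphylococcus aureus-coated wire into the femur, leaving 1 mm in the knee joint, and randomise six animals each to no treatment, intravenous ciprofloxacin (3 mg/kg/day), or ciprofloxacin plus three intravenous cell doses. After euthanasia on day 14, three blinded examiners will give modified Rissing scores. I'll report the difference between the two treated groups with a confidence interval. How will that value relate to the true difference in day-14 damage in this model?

The estimate is a difference between two randomised groups that share the wire, inoculum, antibiotic and endpoint, so the question is whether any error falls unequally on them.

Scoring by eye is one candidate. An examiner may grade the same specimen differently on two occasions, but blinding leaves little reason for those slips to favour either group. A consistently harsh examiner largely cancels in the subtraction, provided all three score every animal. Averaging their scores reduces independent scoring noise by a factor of about 1.7. As a rough illustration, an examiner error of 0.5 points alongside a between-rat standard deviation of 1 point raises the total to only about 1.04. That slightly widens the interval without appreciably shifting the estimate.

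The bounded scale could also prevent errors from cancelling. If both treated groups sat at the top or bottom grade, a real difference would be compressed. This modest ciprofloxacin dose is unlikely to clear an implant biofilm, so scores near zero throughout are improbable, and nothing given suggests that every treated animal would reach the maximum. The untreated group will help show where they sit.

Finally, the cell group receives three extra injections. Their handling and fluid would have to alter gross damage at day 14 to matter, which is unlikely beside surgery, infection and daily intravenous dosing. Matching vehicle injections would remove even that small difference.

The reported value should therefore be an approximately unbiased but imprecise estimate of the true difference in day-14 damage, as expressed on the modified Rissing scale. With one averaged score per rat and six rats per group, the 95% interval will extend about 1.3 between-animal standard deviations either side. The estimate could land above or below the truth, and a moderate benefit could easily have an interval that includes zero.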